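In multi-start trust-region fitting of biochemical ODE models, integration dominates the cost, so solving the trust-region subproblem exactly looks like a free improvement. Yet in the fides optimizer with Gauss-Newton or SR1 Hessian approximations, the exact solver usually gives fewer successful starts per gradient evaluation than solving in the two-dimensional gradient–Newton plane, even when linear algebra is counted as free.

This holds for bounded, mostly poorly identifiable models with roughly ten to a hundred parameters. The exact solver does win on occasional models, by up to about threefold, and with BFGS it ties or modestly wins about half the time. Don't assume the ranking carries over to other software, larger or non-biochemical models, or exact or hybrid Hessians.

A possible explanation is that the exact step is more exposed to Hessian errors, including misleading negative curvature from SR1. This isn't established, and the gap could instead come from how the solvers handle near-singular matrices and bounds.

Use the two-dimensional solver, which with Gauss-Newton wins on about three-quarters of models, and start with it in similar systems. Given gradient g, Hessian approximation B and radius Δ, let v hold each parameter's distance to the finite bound that −g points toward. Set D = diag(√v), ĝ = Dg and H = DBD + diag(|g|). Compute the Newton direction −H⁺ĝ, substituting the eigenvector of the most negative eigenvalue if H is indefinite. Orthonormalize this direction and ĝ into the columns of Q, minimize ĝᵀQq + ½qᵀQᵀHQq subject to ‖q‖ ≤ Δ, and step by DQq.

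Allow repeated reflections at bounds, since allowing only one costs about 40% of the efficiency on some models. Narrow bounds can exclude the best fit, but with Gauss-Newton, widening plausible ones tenfold lowers efficiency about half the time, hundredfold widening usually does, and removing them consistently does.

For the Hessian, start with Gauss-Newton while building BFGS alongside it, and switch permanently after 50 consecutive iterations with an unchanged radius. This averages about one and a half times the efficiency of Gauss-Newton alone, though it can nearly halve it on an individual model, and the tuned threshold may gain less on new ones.

Results on the solver ranking differ between labs, so check it on your own model and software by running both solvers from the same 100 or so starts with identical settings. Count runs ending within two negative log-likelihood units of the best pooled fit, adding starts if only a handful succeed, and compare both total successes and successes per gradient evaluation. Keep the two-dimensional solver unless the exact one clearly does better.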